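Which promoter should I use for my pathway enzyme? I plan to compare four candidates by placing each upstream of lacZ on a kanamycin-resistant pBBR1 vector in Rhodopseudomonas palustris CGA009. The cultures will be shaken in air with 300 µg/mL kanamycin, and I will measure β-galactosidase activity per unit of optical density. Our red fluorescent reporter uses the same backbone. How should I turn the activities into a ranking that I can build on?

Change the marker before you rank anything. Build all four reporters with gentamicin resistance and grow them in 300 µg/mL gentamicin sulfate.

Activity reflects plasmid dosage as well as promoter strength. In aerobic CGA009, kanamycin leaves pBBR1-lacZ below one copy per chromosome even though the culture grows, so you would be counting cells that have no reporter. Gentamicin gives several to tens of copies and severalfold more signal. Your red reporter offers no reassurance, because pBBR1-mRFP is maintained equally well with either drug.

Each promoter makes a new construct, so grow three independent transformants of each for the full assay period. Run qPCR on total DNA and divide marker copies by copies of the chromosomal gene dxs. Include wild type and gentamicin-marked pBBR1-mRFP as controls. A ratio below one means poor maintenance, so hold that construct out of the ranking.

Rank the promoters whose clones all show several copies and consistent activity. Then build your pathway plasmid with the gentamicin marker and put it through the same check.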